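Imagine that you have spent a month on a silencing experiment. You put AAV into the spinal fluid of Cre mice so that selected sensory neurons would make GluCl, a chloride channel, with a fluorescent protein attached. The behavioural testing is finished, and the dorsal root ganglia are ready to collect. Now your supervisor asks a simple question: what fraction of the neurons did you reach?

Most of you would stain the tag. But these neurons may make so little protein that even antibodies leave positives and negatives overlapping, and you would probably miss cells. How many is uncertain, so compare neighbouring sections if you are curious. For your real count, detect the tag's messenger RNA by amplified in situ hybridisation. Run a negative-control probe alongside, take its mean intensity plus two standard deviations, and report the fraction of neurons above that line. Then repeat in Cre-negative mice given the same virus, because that is how you measure leak.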